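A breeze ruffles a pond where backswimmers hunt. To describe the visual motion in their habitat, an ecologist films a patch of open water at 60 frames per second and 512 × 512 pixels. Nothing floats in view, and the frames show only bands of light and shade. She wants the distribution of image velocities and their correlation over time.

Model each frame as the previous one, displaced by u and deformed: I(x + u, t+1) = I(x, t) + e(x). Kanade-Lucas-Tomasi tracking seeks the displacement d minimizing Σ[I(x + d, t+1) − I(x, t)]² over a window.

At the true displacement, this cost equals Σe², which is nonzero because ripples change shape. Within the default 31-pixel window, a similar ripple elsewhere may score better, and coarse pyramid levels put it within reach. This probably explains the large false jumps that inflate variance and kurtosis and weaken temporal correlations.

Many ripples are unlikely to match wrongly together, so **enlarge the window to 129 × 129 pixels and use one pyramid level**, keeping the search nearby. Deformation also prevents exact retracing, so allow 8 pixels of forward-backward error. A 0.25-pixel limit can reject most tracks.

Obtain velocities by differencing successive positions, then subtract the mean over all trajectories. Expect finer motion to be averaged away.

The particular numbers rest on qualitative tuning. Check them by overlaying tracks from 31-, 65- and 129-pixel windows on a short clip.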